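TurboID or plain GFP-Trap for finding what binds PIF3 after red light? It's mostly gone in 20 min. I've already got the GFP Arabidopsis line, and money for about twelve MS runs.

Use GFP-Trap. You already have the line, and TurboID would take months to establish and blur such a short window.

I'd run four conditions in triplicate: PIF3-GFP in darkness, PIF3-GFP at about 3 and 10 minutes after red light, and a red-treated nuclear GFP control. Start with 2 to 5 g of four-day etiolated seedlings each. Rely on early harvests rather than pretreating seedlings with MG-132, which might weaken some interactions even as it preserves PIF3. Freeze immediately, extract under green safelight with protease and phosphatase inhibitors plus 50 µM MG-132 in the buffer, and bind for an hour at 4°C.

Before paying for MS, confirm light-dependent phyB recovery by western. If it's poor, try 1% formaldehyde crosslinking. TurboID becomes worthwhile if partners still won't survive purification.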